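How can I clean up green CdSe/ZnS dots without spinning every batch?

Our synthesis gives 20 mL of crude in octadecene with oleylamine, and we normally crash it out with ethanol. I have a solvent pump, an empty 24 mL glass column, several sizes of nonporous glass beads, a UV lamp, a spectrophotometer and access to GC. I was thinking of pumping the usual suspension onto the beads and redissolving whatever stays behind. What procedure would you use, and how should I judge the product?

Load with methanol and save ethanol for the last wash. Your usual suspension contains agglomerates that do not adhere on their own, and ethanol reduces the oil held by the beads, so expect poorer capture. Methanol gives two liquid phases. The oil then wets hydrophobic beads, helped by oleylamine, and retains the dots in a film from which impurities can be extracted.

1. Shake crude, methanol and octadecyl-silanized beads in a vial under your lamp. You want fluorescent coated beads, without free flocs or floating droplets.
2. Pack the column with those silanized beads, sized about 70–110 μm. Bigger ones hold less.
3. Inject a dye pulse. Call the volume that elutes 99.5% of its integrated signal VE.
4. Condition with methanol, then feed 2 mL of crude together with methanol at up to 10 mL/min. Keep the glow within about three quarters of the bed. If dots break through, recheck wetting and load less.
5. Wash with about 2 VE of methanol.
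6. Wash with about 0.5 VE of ethanol. It removes oil and ligands more efficiently, but cut it short if dots appear at the outlet.
7. Elute with hexane and collect the fluorescent fraction.

Recovery is (product absorbance × product volume)/(feed absorbance × feed volume), using dilution-corrected first-exciton peaks. For mass removal, evaporate the waste solvent, dry the residue overnight at 100 °C, and divide its mass by the crude mass. Check quantum yield too, and measure leftover ligands by GC.

Expect to recover about four fifths of the dots and remove about four fifths of the crude mass, with fluorescence largely intact. Those estimates rest on one formulation and few replicates, so verify them on yours. A ten-minute cycle does about as much as one precipitation and spin, with similar solvent use, so what you gain is automation.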